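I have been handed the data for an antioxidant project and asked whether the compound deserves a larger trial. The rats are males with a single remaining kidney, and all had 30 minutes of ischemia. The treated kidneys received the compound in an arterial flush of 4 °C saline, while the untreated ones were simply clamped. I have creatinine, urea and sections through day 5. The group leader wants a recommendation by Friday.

A quick treated-versus-untreated comparison would charge the drug for whatever its vehicle did. I cannot assume that the cold rinse was neutral or helpful. Brief warm clamping leaves a mild injury that is receding by day 3, and cold saline can turn it into a heavier one that persists through day 5. A useful compound could look inert or even toxic here.

So my answer on Friday is that these data cannot isolate the drug effect. I need the same flush with and without compound, using identical surgery and timing, plus shams, clamp-only rats and an unflushed vessel-repair control.

Which vehicle should I request? Saline at 15 °C would be about as damaging. Histidine-tryptophan-ketoglutarate (HTK) solution causes less injury, especially at 4 °C, so I will ask for that, provided the compound is stable in it. A benefit seen only in saline might just be rescue from the vehicle.

The evidence for this is thin and not consistent across labs. I will check it by including both drug-free fluids and comparing day 1 creatinine and day 3–5 necrosis against clamping alone, two-sided.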